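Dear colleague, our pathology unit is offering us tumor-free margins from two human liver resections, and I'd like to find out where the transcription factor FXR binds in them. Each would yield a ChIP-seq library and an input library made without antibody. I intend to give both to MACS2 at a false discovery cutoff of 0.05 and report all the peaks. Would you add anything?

Yes, add a run without input, leaving everything else identical. Input doesn't guarantee a cleaner list: in one human liver FXR dataset it gives roughly eight times more peaks at your cutoff.

Remove blacklisted artifact regions, then find the peaks that appear only with input. Keep the input if these are few, or contain FXR's binding motif clearly more often than matched random regions. If they're flat and motif-poor, first try a better control, or the no-input list minus sites where input reads also pile up. Neither is proven, so switch only if known targets survive and motif enrichment improves.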